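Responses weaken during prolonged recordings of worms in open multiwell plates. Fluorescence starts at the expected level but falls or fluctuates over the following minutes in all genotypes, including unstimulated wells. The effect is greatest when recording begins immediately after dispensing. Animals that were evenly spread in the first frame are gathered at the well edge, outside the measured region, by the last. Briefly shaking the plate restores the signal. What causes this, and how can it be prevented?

The worms are moving out of the measured region. After dispensing, they sink and swim until they collect against the wall, so fewer contribute to the signal. Recovery on shaking rules out bleaching as the main cause, and the decline in unstimulated wells shows that it isn't synaptic fatigue.

The simplest fix is to enlarge the region to cover the whole well, including the edge, and use summed, background-subtracted fluorescence. Try this on your saved images first. If the trace flattens, you may be able to recover the existing data.

If the edge is imaged poorly, break the recording into short reads. Shake for 5 to 10 seconds, wait a fixed interval of about 10 to 30 seconds, then take a fresh baseline and stimulate. Keep the timing identical across wells, because shaking itself stimulates the animals. Alternatively, with whole-well measurement, let them settle for about ten minutes so that most redistribution is over before you start.

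For uninterrupted recordings, use smaller wells that fit entirely in the field, or round-bottom wells that keep animals central. If they must stay in place, embed them in a thin layer of low-melting agarose. Avoid levamisole and azide, which alter the response.

Keep unstimulated wells for each genotype to check residual drift, since uncoordinated strains redistribute more slowly and can appear to have better sustained responses.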